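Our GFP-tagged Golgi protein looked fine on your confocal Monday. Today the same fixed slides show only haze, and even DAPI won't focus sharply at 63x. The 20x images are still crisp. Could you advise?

My best bet is a dirty 63x objective or an oil problem, since DAPI is affected too and the 20x is still crisp. Dried oil, mountant on the lens, or two different oils mixed together can all give this haze.

The quickest test is a known good slide at 63x. If that's also blurry, clean the front lens with lens tissue and the facility's approved cleaner, then apply fresh immersion fluid, checking that it's the right type for that lens and free of bubbles. If there's a correction collar, make sure it's set for 0.17 mm, and check that the spring-loaded nose isn't locked in its retracted position. If it's still hazy, stop and let us inspect it, as oil may have got inside or the lens may be damaged.

If the test slide is sharp, look at yours. Clean Monday's oil and any dried buffer off the coverslip gently with 70% ethanol. Check that the coverslip faces the objective, that there aren't two stuck together, and that the slide sits flat, since a 20x can focus through extra glass that a 63x can't. If the mountant has dried back or the coverslip has lifted, soak it off in PBS and remount.

Your samples are very likely fine, so don't restain yet or turn up the laser to compensate.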